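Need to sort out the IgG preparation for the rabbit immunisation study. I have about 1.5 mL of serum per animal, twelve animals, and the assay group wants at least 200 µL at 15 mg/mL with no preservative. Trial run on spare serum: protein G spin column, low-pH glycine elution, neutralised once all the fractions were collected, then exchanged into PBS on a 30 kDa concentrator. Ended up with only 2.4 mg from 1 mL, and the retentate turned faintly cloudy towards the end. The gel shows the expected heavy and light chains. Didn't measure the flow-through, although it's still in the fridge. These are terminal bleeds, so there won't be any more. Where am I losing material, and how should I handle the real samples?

Your column was probably overloaded: rabbit serum contains roughly 10 mg/mL IgG, and small spin columns often bind only a few milligrams. The cloudiness suggests additional loss through aggregation, from prolonged acid exposure or overconcentration.

Run the saved flow-through over the re-equilibrated column. Substantial IgG in the eluate confirms overloading or poor binding. Otherwise, suspect the later steps.

Rehearse this on spare serum, then process half of each sample at a time:

1. Use 1 mL protein A resin, which binds rabbit IgG well. Load serum diluted 1:1 in PBS, mix for 30 minutes and wash.
2. Elute into tubes already containing 1 M Tris, pH 8.5 (one-tenth fraction volume).
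3. Exchange into PBS, mixing between short spins and stopping near 15 mg/mL (A280 about 21, measured diluted).
4. Sterile-filter, remeasure and freeze aliquots. Keep every fraction until you have your 3 mg.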